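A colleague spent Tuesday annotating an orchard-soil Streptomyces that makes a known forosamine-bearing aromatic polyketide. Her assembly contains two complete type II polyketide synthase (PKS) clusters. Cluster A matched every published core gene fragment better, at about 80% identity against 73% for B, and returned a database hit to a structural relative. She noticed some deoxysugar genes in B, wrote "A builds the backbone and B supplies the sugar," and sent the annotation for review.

The first hypothesis should be that B makes the whole molecule, provided its sugar genes hold up. Core genes are conserved across different products, so moderate identity reflects ancestry more than final structure. The real producer can lose on every core gene and lack the hit to a relative.

She should search the whole genome by tblastn with the forosamine enzymes SpnO, SpnN, SpnQ, SpnR and SpnS, looking for full-length hits grouped near a glycosyltransferase. If they sit beside B's ketosynthase, chain length factor and acyl carrier protein, B needs nothing from A. Cooperation deserves consideration only when a required function is missing or an experiment demands it.

Support for this reasoning is thin and results differ between labs, so she must check it in her strain. She should compare both clusters' transcripts in producing and nonproducing cultures, inactivate the ketosynthase that tracks production, and confirm that the compound disappears and returns on complementation. Meanwhile, if the search succeeds, the annotation should read "B, provisional source of the entire compound."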